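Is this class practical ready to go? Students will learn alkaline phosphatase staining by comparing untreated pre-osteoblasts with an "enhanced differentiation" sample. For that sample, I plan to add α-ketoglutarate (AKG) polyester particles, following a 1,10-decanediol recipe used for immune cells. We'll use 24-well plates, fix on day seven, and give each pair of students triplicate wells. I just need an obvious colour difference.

Best answer: You're borrowing a degradable formulation from another cell type and another purpose. Success there says little about how new cells will handle all of its breakdown products, including those that were never meant to do anything. Your pre-osteoblasts will ingest the particles and get one decanediol with each AKG. Expect the "enhanced" wells to be the paler ones, leaving students to conclude that AKG blocks differentiation or that they swapped the labels.

Two carbons in the diol flip the outcome. Decanediol particles strongly reduce alkaline phosphatase, and also add to inflammation in stimulated macrophages. Particles made from 1,8-octanediol increase the enzyme and have little effect on macrophage cytokines, probably in part because that diol is less toxic.

Switch to the gentler diol, whatever it costs in release time. Melt equal masses of AKG and octanediol and stir under vacuum at 120 °C for 36 hours, without catalyst. Probe-sonicate the emulsion for two minutes, since small particles give more enzyme activity, and try doses around 20–30 µg per well. Rehearse once before the class, checking that staining exceeds untreated, diol-only and size-matched PLGA wells.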